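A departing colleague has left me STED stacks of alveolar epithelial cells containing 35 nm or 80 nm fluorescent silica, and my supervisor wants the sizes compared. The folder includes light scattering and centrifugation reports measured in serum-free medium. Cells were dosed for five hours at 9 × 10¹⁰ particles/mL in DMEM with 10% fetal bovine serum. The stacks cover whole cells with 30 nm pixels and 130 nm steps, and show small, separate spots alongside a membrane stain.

Is there anything here that would stop a normal count? The failure I know of occurs when cells receive silica without serum. The suspension can pass both sizing tests and still produce micrometre-sized masses on the membranes, too bright for the detector and too featureless to segment. In this folder, only the sizing was done without serum. The cells received their particles in complete medium, and the images show separate spots as I would expect. I can go straight to the analysis.

The doses are already matched by number, so I have no mass conversion to make. The sampling is also suitable.

I will begin by deconvolving every stack. I will then set Otsu thresholds for both channels and use watershed to divide touching particle signals. Filling the membrane outline will give me each cell's volume, and an object will enter my count only if all of it lies inside. I will save its width as well, and run both sizes through the same procedure.

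My first comparison will be objects per cell, with the spread between cells shown. I will put particle estimates in a second table. With lateral resolution around 75 nm, an 80 nm spot is probably one particle, whereas several 35 nm particles could share a spot. For agglomerates of width w made from particles of diameter d, I will calculate a chain value of w/d, a sheet value of 0.91(w/d)², and a sphere value of 0.74(w/d)³.

I expect a much wider range for the smaller size. Blur makes small objects look larger, and bleaching removes faint ones, so none of these values is exact. I will tell my supervisor whether the ordering of the two sizes holds across the models, and that it describes these cells after five hours with serum.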